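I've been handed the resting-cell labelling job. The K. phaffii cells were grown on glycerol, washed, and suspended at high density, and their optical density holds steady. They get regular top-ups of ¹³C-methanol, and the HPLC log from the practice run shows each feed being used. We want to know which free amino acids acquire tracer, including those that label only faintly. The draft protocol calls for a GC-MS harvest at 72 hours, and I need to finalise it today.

Is there any reason to shorten this? I would if these were non-growing cells living on formate alone. Formate gives one NADH per molecule, and such cells can lose free-metabolite label after the first day, probably because they starve and old biomass carbon dilutes the pools. That calls for a harvest near 24 hours.

Our feed is methanol, though. It provides up to twice the NADH, and resting cells on it can keep gaining label over three days. The longer incubation should help with the faint pools, so I'll keep 72 hours.

1. I'll run replicate labelled suspensions beside identical ones given unlabelled methanol, keeping all of them well aerated.
2. I'll continue measuring residual methanol at each top-up so that I neither overfeed nor let it run out. Uptake is the concentration after the last feed minus the present concentration, divided by the interval and the cell density.
3. At 72 hours I'll quench in 60% methanol at about −27 °C, filter without delay, and extract the cells in hot 75% ethanol.
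4. After GC-MS, I'll remove the natural isotope contributions of everything except each metabolite's own carbons. Then I'll express every isotopologue as a fraction of its fragment's total area.
5. I'll discard fragments whose controls miss the theoretical distribution by more than 5%. For the rest, I'll subtract the labelled M+0 fraction from the control value and count the difference only when it beats both the measured error and the spread among replicates.
6. I'll compare fragments with and without the carboxyl carbon, since label confined to that position can come from refixed ¹³CO₂.

The draft schedule can go ahead as written, and I'll book the instrument for after the day-three extraction.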